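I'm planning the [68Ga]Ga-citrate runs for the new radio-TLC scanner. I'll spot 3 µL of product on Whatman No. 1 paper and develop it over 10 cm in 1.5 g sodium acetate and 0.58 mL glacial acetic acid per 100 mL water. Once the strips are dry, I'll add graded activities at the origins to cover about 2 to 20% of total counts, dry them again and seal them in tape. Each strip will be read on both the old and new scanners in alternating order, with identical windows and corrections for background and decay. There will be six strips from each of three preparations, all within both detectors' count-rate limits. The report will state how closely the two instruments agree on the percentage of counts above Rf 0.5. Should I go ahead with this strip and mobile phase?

The usual worry with paper chromatography of gallium citrate is what the peaks contain. Acetate can complex gallium, so unbound gallium may travel with the product while hydrolysed material stays behind. That would matter if you were certifying radiochemical purity. Your report only concerns whether two scanners find the same distribution of activity, and gallium-68 gives the same emissions whatever it is bound to. Because you add the origin activity after development and drying, your range also doesn't depend on the solvent separating an impurity.

Streaking, an uneven front or an imprecise spike will be present in both readings, since each strip goes through both instruments. The strip could in principle change between scans, but drying and taping should prevent migration or loss of material. Decay is appreciable with a 68 minute half-life, including during a scan, but you correct for it, and alternating the order keeps either scanner from always getting the weaker strip. Dead time could flatten the main peak more on one detector, but you are staying within both count-rate limits.

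The scanners may still respond differently to the energetic positrons, which travel millimetres in solid material and broaden the peaks. Your cut at Rf 0.5 is 5 cm from the origin, so I would expect little of the spike to spill across it. If the product tails through that boundary and collimation makes the instruments divide it differently, that is real disagreement of the kind you want to measure. Eighteen strips from three preparations, with graded spikes, should give a reasonable estimate of any offset and show whether it changes over the range.

I am confident this strip and mobile phase suit the comparison you intend to report. Go ahead as planned.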